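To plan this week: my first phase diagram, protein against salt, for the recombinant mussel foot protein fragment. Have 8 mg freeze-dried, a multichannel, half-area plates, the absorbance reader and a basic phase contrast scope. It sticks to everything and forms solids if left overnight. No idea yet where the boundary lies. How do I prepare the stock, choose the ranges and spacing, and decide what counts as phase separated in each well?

Dissolve 2 mg at 10 mg/mL in 10 mM acetic acid, spin, check A280 and freeze aliquots in low-binding tubes. Acid limits aggregation and any DOPA oxidation.

Start coarse: 0.1, 0.3, 1 and 2 mg/mL against 0, 50, 150, 300, 600 and 1000 mM NaCl in 50 mM acetate, pH 5. At 50 µL per well, that uses about 1 mg. Use nonbinding plates if possible, match the acid throughout and add protein last.

Read OD600 at ten minutes, then image. Count wells as positive when they exceed matched blanks by three standard deviations and contain round droplets that fuse or wet the bottom. Score irregular solids separately. Concentrated wells may stall as tiny, nonfusing droplets with low OD, so before scoring those negative, dilute twofold in matching buffer and watch for larger droplets.

Repeat in duplicate with finer steps around the boundary. If everything stays clear, raise the pH; if solids dominate, lower it.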